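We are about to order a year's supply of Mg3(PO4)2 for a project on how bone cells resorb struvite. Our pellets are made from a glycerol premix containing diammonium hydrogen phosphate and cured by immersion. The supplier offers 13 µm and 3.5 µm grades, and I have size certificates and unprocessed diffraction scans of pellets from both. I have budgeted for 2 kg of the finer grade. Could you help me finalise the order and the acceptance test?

Your premix contains no water, and that changes what you should buy. With the finer grade alone, your cells could be resorbing mainly dittmarite and unreacted powder. Struvite binds six times as much water per magnesium, and fines apparently limit the supply even within small pellets. You should expect no compensating rise in conversion.

Provisionally order 2 kg of the 13 µm grade. If you need easier syringe delivery, make that 1.5 kg plus 0.5 kg of the fine grade, packed separately. That mixture can more than halve the force relative to coarse powder, although it yields less struvite.

Before signing, run Rietveld refinements on your scans, including struvite, dittmarite, newberyite and Mg3(PO4)2. The trend is known for only one formulation, and this will check it in yours.

Accept deliveries on median size, steady injection force and pellet composition after three and seven days in water. Set a minimum for struvite, because hardening alone proves little. Dittmarite is not known to be biologically worse, but your project is about struvite.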